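When growing poorly engrafting primary acute myeloid leukemia (AML) in mice carrying human marrow stromal ossicles, it is natural to inject straight into the niche and rely on the anti-CD3 antibody OKT3 to control T cells. However, in unirradiated NSGS mice, brief OKT3 pretreatment that controls T cells after intravenous injection can fail when the same unsorted cells go into an ossicle or bone. Human T cells expand with roughly half of such samples, even in ordinary mouse bone. Graft-versus-host disease can then end the experiment before leukemia establishes.

The cause isn't established. The OKT3 dose or incubation may be insufficient for local delivery. Weak AML may also fail to suppress surviving T cells, although the host strain could matter more than graft vigor.

Well-engrafting AML in NSG mice shows no full T-cell expansion after local delivery, which remains reasonable there. Even so, intravenous injection colonizes the ossicles equally well, without irradiation. Don't assume that local injection is safe for strong samples in NSGS mice, weak samples in NSG mice or irradiated hosts.

When OKT3 is the only T-cell control, use the intravenous route. It avoids the T-cell expansion and engrafts roughly half of poor samples.

1. Let ossicles develop for 6–8 weeks, since 4 weeks gives little or no marrow niche. Six weeks with 2.5 µg BMP-2 per scaffold works.
2. Incubate leukocytes with 1 µg OKT3 per million cells for 15–30 minutes, without washing.
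3. Inject 0.4–1.0 million cells per mouse intravenously.
4. Monitor weight and blood. Score T-cell expansion (at least 1% human CD45+CD3+ cells) separately from AML engraftment (at least 1% human CD45+ cells bearing CD33, CD34 or CD14).
5. Harvest at 24 weeks, or earlier at humane endpoints. Analyze ossicles separately from mouse marrow. Weak grafts reside mainly in ossicles, so negative blood does not establish failure.

If local injection is essential, pilot it with CD3 monitoring, and try physical T-cell depletion or blast purification first. Raising OKT3 to 5.83 µg per million cells can work in bone but isn't established for ossicles. Local injection can give faint, possibly early grafts, but whether it beats intravenous delivery once T cells are removed is unsettled.

Results differ between labs, and some find that ossicle injection engrafts faster, so check in your own strain. Split one OKT3-treated preparation of a T-cell-rich poor engrafter between routes, with 3–5 mice each, tracking blood CD3 every 2–4 weeks and comparing ossicle engraftment at harvest. One clean sample doesn't clear the others, so default to intravenous injection whenever OKT3 is your only T-cell control.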